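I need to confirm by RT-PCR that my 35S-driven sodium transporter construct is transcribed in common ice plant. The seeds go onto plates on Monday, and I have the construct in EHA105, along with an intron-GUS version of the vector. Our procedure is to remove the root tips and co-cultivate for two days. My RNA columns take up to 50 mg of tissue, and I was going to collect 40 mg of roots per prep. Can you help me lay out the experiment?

Collect 40 mg of cotyledons instead. In young ice plant, EHA105 produces transient expression mostly in those organs, occasionally in hypocotyls and at no stainable level in roots. A blank root lane would tell you very little about your construct. Keep removing the tips, because that increases the share of seedlings that express, even though the expression appears far from the cut.

1. Infect when the seedlings are three days old. Five days is nearly as good, but by a week few respond, and expression is then confined to hypocotyls. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone.
2. Treat a parallel batch with your intron-GUS vector. Give both batches two days of co-cultivation and one of recovery, then stain the GUS seedlings whole. The bacteria cannot splice that reporter, so the colour shows which plant organs express it.
3. Weigh some spare cotyledon pairs and calculate n = target mass / mass per pair. If a pair weighed 1 mg, you would need 40 seedlings per prep.
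4. Estimate the contributing seedlings as n × fraction staining × fraction of positives with blue cotyledons. Until you have your own counts, assume three quarters, or 30 of those 40. The proportion of expressing cells may be far smaller.
5. On the same day as the stain, cut the cotyledons from your transporter batch, blot them and freeze them immediately. Discard the hypocotyls and roots, which would probably dilute the transcript.
6. Amplify the transgene and a plant reference, with no-RT and plasmid controls. If your cDNA yields only the reference, inspect the stained batch for poor delivery before you rebuild anything.

Do not skip the stain, as the support for this pattern is limited. Sensitive RT-PCR might find traces in roots, but cotyledons give you the best chance of a clear answer.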